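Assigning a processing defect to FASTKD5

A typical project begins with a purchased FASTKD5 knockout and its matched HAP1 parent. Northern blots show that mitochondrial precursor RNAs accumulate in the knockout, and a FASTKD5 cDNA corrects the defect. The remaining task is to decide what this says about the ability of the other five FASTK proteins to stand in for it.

Establish first which relatives are there. Some HAP1 stocks lack FASTKD2, leaving this knockout short of two members, which rescue would not reveal. Reports conflict, so examine your own stock.

Test the whole family by RT-PCR and by immunoblotting lysate and enriched mitochondria, with expressing controls such as 143B. If FASTKD2 is absent, confine conclusions to the expressed members, or restore it in both lines and see whether the defect shrinks. Then repeat the blots in knockout and rescued cells, looking for increases and decreases. FASTKD5 loss can lower FASTKD3, so some effects may be indirect.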